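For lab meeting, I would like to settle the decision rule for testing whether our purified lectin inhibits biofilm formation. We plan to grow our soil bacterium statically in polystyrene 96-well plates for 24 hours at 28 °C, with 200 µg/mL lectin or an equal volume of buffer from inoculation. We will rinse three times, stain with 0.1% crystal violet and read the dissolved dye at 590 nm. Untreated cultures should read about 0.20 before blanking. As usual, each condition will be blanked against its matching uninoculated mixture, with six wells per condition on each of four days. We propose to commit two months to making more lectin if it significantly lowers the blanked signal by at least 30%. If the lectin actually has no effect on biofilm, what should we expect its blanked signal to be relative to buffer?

The obvious expectation is 100% of the buffer value, but that requires the lectin to contribute the same background with and without bacteria.

Buffer effects are matched, and dissolved lectin leaves with the rinses. Protein adsorbed to polystyrene, however, can survive rinsing and bind crystal violet. In an uninoculated well, lectin has 24 hours to coat bare plastic. In a culture, cells and their products compete for that surface, and the bacteria may degrade the lectin or bind it and carry it away in the rinses. The lectin blank could therefore subtract stain that the culture well never contained. Conversely, lectin retained by the biofilm matrix could add stain that the blank lacks.

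Such errors would matter little against a strong signal, but the raw reading here is only 0.20. For illustration, a buffer blank of 0.10 leaves 0.20 − 0.10 = 0.10. If lectin raises its blank to 0.13 while the culture still reads 0.20, the result is 0.20 − 0.13 = 0.07. That is 0.07/0.10 = 70% of control, meeting the threshold with no change in biofilm. Six wells on four days would not remove this bias and could make it statistically significant.

An inactive lectin therefore cannot be assumed to give 100%. The best expectation is near 100% if the two blanks agree, but plausibly lower, even by 30%, if the lectin blank is higher. The sensitivity to small blank differences is certain, whereas the size and direction of any actual bias are unknown.

The 30% rule should stand with two precautions. Inspect the raw readings, treating a reduction produced mainly by a raised lectin blank as unproven. Then, before committing two months, require a comparable fall in attached cells by a measure independent of protein staining, such as microscopy of identically rinsed wells with a DNA stain.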